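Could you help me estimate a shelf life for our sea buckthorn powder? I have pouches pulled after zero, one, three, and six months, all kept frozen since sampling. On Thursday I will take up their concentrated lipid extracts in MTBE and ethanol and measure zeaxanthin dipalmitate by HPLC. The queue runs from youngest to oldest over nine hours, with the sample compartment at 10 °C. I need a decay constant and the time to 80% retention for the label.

Refrigerating the queue normally protects pigments, but this diester probably crystallizes in the cold, even with MTBE present. Half its signal could disappear during your run, falsely shortening the shelf life.

Run at 20 °C, with 0.1–0.2% butylated hydroxytoluene in the extraction solvent against oxidation. Since losses depend on the extract, first inject your strongest one hourly for nine hours. Once its area holds steady, measure the pouches in shuffled order. Regress the natural logarithm of content on months, take k as the negative slope, and report 0.223/k months.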